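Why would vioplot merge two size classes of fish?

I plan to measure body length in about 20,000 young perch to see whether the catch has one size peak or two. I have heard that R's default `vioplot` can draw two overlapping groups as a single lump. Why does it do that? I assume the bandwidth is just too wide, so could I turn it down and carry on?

Too much smoothing is the probable reason, but the way the package evaluates or draws the density could be to blame instead, so don't rest your answer on a narrower bandwidth alone.

The behaviour itself is established for two equally large Gaussian groups. Put their means about 2.5 within-group standard deviations apart and the default violin has one lump, even with tens of thousands of observations. Your size classes may be less tidy, and that figure may not carry over, but measuring 20,000 fish is no protection.

Keep the lengths at full precision, without rounding them into size bins, and run Hartigan's dip test with `diptest::dip.test(length_mm)`. Then draw them with `DataVisualizations::MDplot` or ggplot2's `geom_violin`. All three pick up large, equal Gaussian groups from roughly that separation. Ignore tiny ripples in the outline.

If neither the test nor the new figure points to several peaks, write "no evidence of multimodality". If the p-value is small and the figure has distinct peaks, report the perch lengths as multimodal and name both functions.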